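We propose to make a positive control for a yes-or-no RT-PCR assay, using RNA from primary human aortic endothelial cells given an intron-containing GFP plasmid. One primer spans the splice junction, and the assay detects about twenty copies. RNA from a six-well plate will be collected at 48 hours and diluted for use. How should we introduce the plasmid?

Review: The obvious worry is leftover plasmid, but the junction primer selects for spliced message. Less obviously, cells loaded with foreign material can defend themselves at the expense of output. Lipofected endothelial cells probably suppress transgenes through DNA sensing, and inhibiting TBK1/IKKε with MRT67307 recovers four to five times more protein.

That suppression may well occur here, but it matters only when the amount does. This control need only contain the transcript. Even a fivefold shortfall in RNA would cost just two or three PCR cycles, in a sample due to be diluted anyway.

Use standard lipofection without inhibitor, at about 2.5 µg DNA per million cells, and rinse after four hours. Extract at 48 hours, and aliquot a dilution that gives a clear band.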